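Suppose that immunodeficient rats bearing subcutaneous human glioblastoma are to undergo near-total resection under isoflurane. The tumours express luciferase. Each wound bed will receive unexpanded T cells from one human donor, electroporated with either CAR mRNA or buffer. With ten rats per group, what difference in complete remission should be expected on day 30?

Begin with what the reference group receives: everything in the therapy except one component. Whatever the shared components achieve is no longer available for that component to achieve. Microscopists meet this when a membrane anchor, installed in both control and test cells, itself displaces the protein they hope to release. Nobody knows why, but less is left to respond.

The shared component here is a dose of foreign T cells beside very little tumour. If that suffices for cure, an effective CAR will appear useless.

In mice, limited evidence puts clearance by such unexpanded, CAR-free cells at roughly 80–100%, possibly through alloreactivity or sheer local numbers. One should therefore suspect high remission in both rat groups, with little difference between them. A pilot of saline, mock and CAR cells should show whether this carries over.

Plan to judge the CAR on tumour burden during days 2–8, imaging after resection and on alternate days, with remission secondary. Consider five days of expansion, which lowers background cures in mice. Since the early window is known for two doses of expanded cells, confirm it in the pilot before fixing the analysis.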